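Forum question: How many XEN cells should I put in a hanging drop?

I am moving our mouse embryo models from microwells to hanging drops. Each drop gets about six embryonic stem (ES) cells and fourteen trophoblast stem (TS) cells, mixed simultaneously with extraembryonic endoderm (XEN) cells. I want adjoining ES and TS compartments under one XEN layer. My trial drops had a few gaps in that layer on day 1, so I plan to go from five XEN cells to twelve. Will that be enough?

Best answer: Stay near five, because twelve could cost you the ES–TS contact. XEN sticks to ES more strongly than TS does, and the two compete for that surface in a drop just as in a microwell. Five XEN cells are too few to cover it, so TS attaches, and XEN spreads over both later. Around ten can seal off the ES cluster and strand TS outside. Sorting mostly finishes within 24 hours, so waiting is unlikely to help.

Hold ES and TS constant and set up drops with 3, 5, 7 and 10 XEN cells. Stain all three lineages on days 1 and 3. A partial cap on ES is normal on day 1, whereas a closed shell around ES alone suggests too much XEN. Pick a dose at which ES touches TS and XEN surrounds both by day 3.

The cutoff is poorly defined and other labs report mixed results, so let that series decide for your drops. Score many of them, since pipetting delivers variable counts.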